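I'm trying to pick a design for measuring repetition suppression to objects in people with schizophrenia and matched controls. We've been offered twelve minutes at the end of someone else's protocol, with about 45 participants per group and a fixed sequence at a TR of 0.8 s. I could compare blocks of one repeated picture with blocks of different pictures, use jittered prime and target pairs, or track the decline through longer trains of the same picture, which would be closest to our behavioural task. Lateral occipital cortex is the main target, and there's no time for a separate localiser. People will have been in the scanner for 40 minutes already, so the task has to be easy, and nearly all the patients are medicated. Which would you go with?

I'd use repeated versus different picture blocks, which give the most power in twelve minutes. Pairs control expectation better but are noisier, and decline through trains is easily confused with haemodynamic differences from illness or medication. Each picture's undershoot subtracts from later responses, so a weaker undershoot can mimic weaker suppression, and checking that would cost about 20 s of rest per train.

Run two six-minute runs, each with eighteen 12 s blocks followed by 8 s of fixation, counterbalancing conditions. Show one picture per second, with fresh pictures each block. Have people press for an occasional fixation colour change, equally often in both conditions.

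Define lateral occipital cortex using both conditions versus fixation within an atlas mask. Report suppression relative to the different-picture response as well as the raw difference, and check it against antipsychotic dose. Pilot on a few people who have already been scanned for 40 minutes.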